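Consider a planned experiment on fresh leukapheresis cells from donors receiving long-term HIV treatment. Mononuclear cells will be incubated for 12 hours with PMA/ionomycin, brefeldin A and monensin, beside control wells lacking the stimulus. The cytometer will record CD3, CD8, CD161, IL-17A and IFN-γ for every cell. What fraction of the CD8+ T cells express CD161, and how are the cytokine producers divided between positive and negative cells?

A cell counts as positive when enough antibody binds to carry it over a gate. On an intact cell, the antibody reaches only what is on the surface at that moment.

1. Call the surface-positive fractions S(control) and S(stimulated). This stimulation lowers the second, producing a gap A = S(control) − S(stimulated). Reading S(stimulated) alone therefore understates the resting frequency, and negative producers need not have begun negative.

2. Permeabilization lets antibody reach the interior too. Staining at that stage gives more positives, including cytokine producers, on very little evidence. Internalized CD161 could explain this, but so could stored protein, newly trapped protein or nonspecific binding.

3. Some of those sources could raise the control count as well, so a higher stimulated count settles nothing. The permeabilized stain, P, needs its own baseline, giving B = P(control) − P(stimulated). Four portions from the same donor are thus required.

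4. Obtain S by staining CD161 before fixation. To obtain P, surface-stain CD3 and CD8, fix and permeabilize with a Foxp3/transcription factor buffer set, and block Fc receptors. Add anti-CD161 clone DX12 and the cytokine antibodies, for which 30 minutes at 4°C in darkness serves the cytokines. Wash twice in permeabilization buffer and acquire.

5. Both gaps depend on trustworthy gates, so check viability and use fluorescence-minus-one controls. Since a tube without the antibody cannot test its specificity, also verify that a normally CD161-negative population stays negative.

6. Equal fractions need not contain the same cells. Even B = 0 would not prove that the added positives are those that lost surface signal. Assigning producers to their original phenotype requires sorting on CD161 before stimulation.

The choice follows from the gaps. If A shows no loss in your cells, retain surface staining. If there is a loss, P(stimulated) exceeds S(stimulated), B is smaller than A and the negatives are clean, classify cells with P and report combined surface and intracellular CD161. If the negatives rise or B is no smaller, measure CD161 before stimulating.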